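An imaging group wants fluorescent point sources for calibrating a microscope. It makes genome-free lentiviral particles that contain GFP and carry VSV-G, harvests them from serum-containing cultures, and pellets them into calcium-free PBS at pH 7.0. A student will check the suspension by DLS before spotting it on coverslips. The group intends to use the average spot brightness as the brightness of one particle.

Question 1: What size should the student anticipate, and why does it matter?

Answer: The main peak could lie near 400-500 nm rather than 100-150 nm. VSV-G lentiviral vectors self-associate when little serum accompanies each particle. If these particles do likewise, many spots will contain several, inflating the calibration. This is an extrapolation from one laboratory's vectors, so it needs testing.

Question 2: Which experiment is most informative?

Answer: The student should add graded serum, up to 10%, to several particle dilutions below pH 7.4. With attenuation and measurement position fixed, R is the large peak's intensity divided by the free-particle peak's intensity. R should decline as serum per particle increases. Dilution in PBS alone is unlikely to separate clusters.

Question 3: Does a low R justify starting the imaging?

Answer: It is insufficient, because serum adds its own scattering near 60 nm. The student should measure a matching serum blank and verify that the particle signal survives a 0.2 µm filter. Coverslips should then be prepared from the condition confirmed as dispersed.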